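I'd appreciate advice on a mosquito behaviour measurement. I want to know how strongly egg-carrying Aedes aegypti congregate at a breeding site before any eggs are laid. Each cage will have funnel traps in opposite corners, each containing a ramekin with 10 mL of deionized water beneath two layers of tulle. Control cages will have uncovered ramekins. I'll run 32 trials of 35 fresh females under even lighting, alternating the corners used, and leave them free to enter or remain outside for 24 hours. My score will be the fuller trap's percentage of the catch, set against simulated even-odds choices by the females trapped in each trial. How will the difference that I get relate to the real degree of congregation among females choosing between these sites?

An excess over the simulated score should reflect real congregation, with stronger clustering giving a larger difference. Low entry could undo that, because small catches split unevenly by chance: the fuller trap averages roughly 57% with 35 females caught, but 62% with ten. Simulating all 35 would then manufacture apparent clustering.

However, you simulate the number actually trapped in each trial, so that effect is already in your baseline. Small catches add noise and leave less room above chance, but they do not create a false excess. Across 32 trials, your difference is a fair measure, in percentage points, of how much more the females that chose a site congregated than chance predicts.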